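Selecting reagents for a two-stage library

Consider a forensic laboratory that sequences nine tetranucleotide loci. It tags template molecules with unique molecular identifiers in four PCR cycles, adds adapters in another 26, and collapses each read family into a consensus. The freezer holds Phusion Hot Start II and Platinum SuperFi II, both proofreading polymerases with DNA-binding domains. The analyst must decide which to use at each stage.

Shared specifications do not imply equal strand slippage. Tagging with SuperFi II can roughly double stutter relative to Phusion. The tagging enzyme can outweigh the adapter enzyme even in raw reads, and consensus preserves the ratio because whole families inherit early slips. Settle tagging first, with Phusion as the starting choice. Hold the adapter enzyme constant, amplify known single-source DNA with each candidate, and divide reads one repeat short by all assigned reads per locus, before and after consensus. The gap rests on limited evidence and may vary between lots.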